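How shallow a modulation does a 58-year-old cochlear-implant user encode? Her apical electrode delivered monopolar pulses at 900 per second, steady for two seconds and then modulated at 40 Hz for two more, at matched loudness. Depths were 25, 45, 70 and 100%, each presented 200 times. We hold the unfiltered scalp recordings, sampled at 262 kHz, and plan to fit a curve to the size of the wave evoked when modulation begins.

Each trial contains a transient change response, sustained envelope following, implant artifact and noise. In implant users the transient usually disappears below full depth while following continues. Fitting the transient therefore inflates the threshold or leaves it undefined, so measure the sustained, steady-state response.

At modulation frequency f, a segment's Fourier coefficient is

z = A + B·exp(−2πifτ) + noise,

where A is instantaneous artifact and B is neural activity delayed by τ.

Suppress A by using the mastoid opposite her implant against Cz and interpolating linearly from −100 to +900 µs around every pulse before filtering. If B dominates, lag rises by 360τ degrees per hertz. Five-minute, full-depth recordings at 34, 37, 40 and 43 Hz should then yield τ of 30–50 ms. Flat phase makes her unmeasurable.

Only noise remains to exclude. Drop the 5% of modulated segments with the largest excursions. With mean m and covariance S of the N pairs (Re z, Im z), calculate F = N(N−2)mᵀS⁻¹m/[2(N−1)] on 2 and N−2 degrees of freedom.

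The shallowest depth reaching p < 0.05 bounds her encoding threshold from above, without establishing what she perceives.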